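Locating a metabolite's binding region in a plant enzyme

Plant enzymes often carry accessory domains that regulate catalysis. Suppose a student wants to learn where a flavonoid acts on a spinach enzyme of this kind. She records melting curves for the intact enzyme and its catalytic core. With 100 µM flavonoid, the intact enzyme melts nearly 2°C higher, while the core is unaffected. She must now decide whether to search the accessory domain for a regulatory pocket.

Weak contacts with exposed hydrophobic surfaces can stabilize a protein slightly, and deleting those surfaces removes the effect. A detergent may therefore give the same result without occupying any pocket.

Measure every construct with CHAPS at the flavonoid's concentration, and calculate ΔTm = Tm(additive) − Tm(vehicle). Detergent shifts may be positive or negative, and findings vary among laboratories, so determine their sign and magnitude for your enzyme. Similar profiles mean that the melts cannot demonstrate specificity. Before assigning a site, require an independent titration, such as calorimetry, to show saturation with reasonable stoichiometry.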